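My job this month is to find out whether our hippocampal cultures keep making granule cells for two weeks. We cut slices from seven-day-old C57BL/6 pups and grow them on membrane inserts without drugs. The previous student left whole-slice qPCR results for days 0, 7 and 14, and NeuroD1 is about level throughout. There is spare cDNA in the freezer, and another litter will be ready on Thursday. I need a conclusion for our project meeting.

The only evidence is bulk NeuroD1 from tissue that has been living in a dish. That transcript can remain level in culture while granule cell production falls about 90%, however well it identifies differentiating progenitors in the animal. I cannot conclude that neurogenesis is preserved.

I will rerun the spare cDNA for DCX, plus Hes5 if there is enough. From Thursday's litter I will collect pools of four to six slices immediately after cutting and on days 1, 3, 7 and 15, since much of the loss comes early.

With ΔCt as target Ct minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). I expect both transcripts to roughly halve by day 3 and end near a quarter, which would understate the loss of new neurons.

Those expectations rest on limited evidence, so sister slices will get 48 hours of BrdU from day 0 or day 7, followed by 14 more days in culture. BrdU/Prox1 double-positive cells per dentate area will show whether production really fell.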